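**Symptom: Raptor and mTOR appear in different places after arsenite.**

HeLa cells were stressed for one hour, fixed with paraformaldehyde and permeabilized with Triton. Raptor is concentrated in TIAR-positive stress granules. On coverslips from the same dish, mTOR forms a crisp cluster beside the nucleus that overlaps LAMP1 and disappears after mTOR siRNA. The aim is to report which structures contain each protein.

**Likely cause:** Your mTOR antibody may reveal only the lysosomal population, as is typical of Cell Signaling 7C10. The siRNA control authenticates that signal but cannot uncover an unstained pool.

**Remedy:** Give each compartment its own mTOR antibody.

1. Keep 7C10 for lysosomes and obtain Santa Cruz sc-1549-R for granules. Failing that, test antibodies to other epitopes on arsenite-stressed cells.
2. Apply these two rabbit antibodies to separate coverslips handled alike, with LAMP1 and TIAR respectively. Include unstressed cells.
3. Quantify each as intensity inside the marker mask over nearby cytoplasm. Brightness cannot be compared between antibodies to apportion mTOR.
4. Repeat the siRNA control for the new antibody.

**What to expect:** The second stain should show mTOR in granules, away from the lysosomal cluster. Some mismatch will remain, because Raptor leaves lysosomes while 7C10 signal stays. Do not label that signal intact mTORC1.

**Caution:** These antibody preferences are qualitative observations with no established mechanism, and cross-reactivity is possible. Confirm them afresh in other cell types, stresses or fixatives.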